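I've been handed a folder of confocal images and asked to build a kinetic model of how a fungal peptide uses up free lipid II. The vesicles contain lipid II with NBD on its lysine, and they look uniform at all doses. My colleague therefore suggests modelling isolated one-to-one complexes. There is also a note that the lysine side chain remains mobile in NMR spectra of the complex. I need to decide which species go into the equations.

These images arise from a dye attached to the pentapeptide, so they show only how modified lipid II behaves. If the peptide engages that stem, the dye could suppress clustering entirely. The mobile side chain doesn't reassure me, because the backbone could still be bound. Before omitting an assembly term, I'll request new images with NBD at the far end of the isoprenyl tail. Interference is only a possibility, so I also need atomic force microscopy of peptide-treated bilayers with and without 1 mol% native lipid II. Then I'll choose the equations.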